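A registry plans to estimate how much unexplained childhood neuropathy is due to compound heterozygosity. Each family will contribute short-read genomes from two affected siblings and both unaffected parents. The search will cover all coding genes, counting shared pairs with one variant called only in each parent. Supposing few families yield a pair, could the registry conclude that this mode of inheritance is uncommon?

An outdated gene list is no concern, since every coding gene is searched. Notice, though, that cases must pass a fixed test to be counted, and failures are never examined. When some true cases lack the tested property, the total comes out low. Root DNA rejected for poor absorbance ratios, for example, may amplify perfectly well.

The tested property here is a parental call. If each carrier is missed independently with probability m, about 2m of the true pairs seen in the children disappear. Since m is unknown, the registry couldn't tell how much of the apparent rarity was its own doing.

It should recount, starting from all genes with two or more rare heterozygous variants shared by the siblings, and bringing in parents afterward for ranking and phasing. A variant called in neither parent may be a missed call, especially in low-complexity sequence. Inspect the parental reads, record poorly covered sites as unresolved, and add recovered pairs once Sanger sequencing confirms segregation.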